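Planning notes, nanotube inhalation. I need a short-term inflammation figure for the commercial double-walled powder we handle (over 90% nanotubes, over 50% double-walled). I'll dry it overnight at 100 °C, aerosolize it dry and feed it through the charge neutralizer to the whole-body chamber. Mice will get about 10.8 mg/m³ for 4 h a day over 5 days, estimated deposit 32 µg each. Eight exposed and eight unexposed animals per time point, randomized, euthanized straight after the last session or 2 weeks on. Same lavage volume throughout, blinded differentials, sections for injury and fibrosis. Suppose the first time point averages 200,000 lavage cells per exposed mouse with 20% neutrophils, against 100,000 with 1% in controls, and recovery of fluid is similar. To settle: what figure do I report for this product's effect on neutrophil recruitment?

Let's start with what we physically count, which is cells washed out of the airspaces and sorted by appearance. Exposed mice give 200,000 × 20%, or 40,000 neutrophils, and controls give 100,000 × 1%, or 1,000. Fluid recovery is similar, so better washing doesn't explain the gap. If the powder recruited nothing, we would expect roughly 1,000 in both groups. Even losing particle-laden macrophages from the wash would only raise the neutrophil percentage, leaving their absolute number unchanged.

What else could bring neutrophils in? A powder that is over 90% nanotubes leaves room for residual metal catalyst, and drying at 100 °C won't remove it. At the extreme, we have about 3 µg of other material in the 32 µg deposit, with the metal probably a fraction of that and much of it enclosed in carbon. It could contribute, and that would matter if we were making a claim about pure double-walled tubes. But we are asking about the product we handle, and its catalyst is part of that product. Even if metal caused the whole response, our figure would stand.

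Could the chamber itself do it? Controls should ideally sit in filtered air on the same schedule, but housing stress would have to raise airspace neutrophils many times over to alter our reading. That is very unlikely in unrestrained, healthy mice, whose lavage remains almost entirely macrophages.

So we report an excess of about 39,000 lavage neutrophils per mouse, 40,000 versus 1,000, or roughly 40-fold. We lead with the absolute difference because the ratio rests on a small control count, and give 20% versus 1% alongside it. We label this as the effect of the dried commercial powder immediately after 10.8 mg/m³ for 4 hours a day over 5 days, with an estimated deposit of 32 µg. The two-week group will tell us separately whether it persists.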